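Two short DNA tags, placed on either side of a mouse gene, let an enzyme cut it out in a chosen tissue. Sometimes the tags themselves almost shut the gene down everywhere, possibly by upsetting RNA processing. Unless controls carry the same tags without the enzyme, the damage is ascribed to local removal. More generally, preparing the ground for a treatment can produce the very result expected of it.

**Exercise**

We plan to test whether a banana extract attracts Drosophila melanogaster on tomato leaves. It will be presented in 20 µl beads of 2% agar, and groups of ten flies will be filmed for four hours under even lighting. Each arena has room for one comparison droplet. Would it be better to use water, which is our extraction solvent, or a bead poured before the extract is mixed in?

**Solution**

The test substance comes in a holder, and only one of the proposed controls includes it. Anything that a holder does alone will otherwise be booked to what it holds.

The bead is the counterpart of the tags, and adding extract is the counterpart of cutting out the gene. Solvent alone leaves the bead unaccounted for. The related D. suzukii visits and remains on plain agar far more than on water, though whether it responds to appearance, moisture or odour is unknown. If D. melanogaster does likewise, an inert extract would pass as an attractant.

Use the extract-free bead, matched at 20 µl and a final 2% agar. Check that both beads stay raised for four hours, place them on opposite leaflets at random, and supply drinking water separately. Then test the suspicion in further arenas containing plain agar and water, where an excess of visits to agar would reveal the blank's own pull. Keep those counts apart, and judge the extract solely against the plain bead in its own arena.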